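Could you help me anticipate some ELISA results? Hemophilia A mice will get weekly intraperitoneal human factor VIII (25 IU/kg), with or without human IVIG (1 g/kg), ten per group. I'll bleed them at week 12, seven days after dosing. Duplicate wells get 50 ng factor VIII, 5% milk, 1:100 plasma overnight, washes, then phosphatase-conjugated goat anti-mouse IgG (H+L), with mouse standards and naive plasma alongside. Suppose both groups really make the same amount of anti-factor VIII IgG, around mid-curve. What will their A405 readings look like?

The one difference between the samples is the human IgG still circulating in the treated mice, so it is worth asking whether it could mask mouse antibodies or add signal. A week after 1 g/kg, plasma may hold several mg/mL, giving roughly 30–100 µg/mL in the well. That is comparable to normal human plasma diluted 1:100 to 1:300.

Only a tiny fraction of IVIG recognises factor VIII, mostly with low affinity. To mask the response, it would have to occupy much of the coating and outcompete mouse antibodies matured over twelve weeks of immunisation. That is unlikely at this dilution, particularly at mid-curve, where there is antigen to spare. Anti-idiotypic antibodies in IVIG are also too scarce to be likely to block much of a polyclonal mouse response.

To add signal, human IgG would have to stay on a milk-blocked plate through the washes and then be detected. An anti-mouse H+L conjugate can cross-react with human IgG unless it is cross-adsorbed, but partial recognition of a small bound amount should contribute little beside a mid-curve specific signal.

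You should therefore see about the same A405 in both groups, clearly above naive plasma and interpolating to similar concentrations on the mouse standards. Duplicates should agree closely, while individual mice will scatter more widely, giving two overlapping sets of ten readings with no appreciable shift from IVIG.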